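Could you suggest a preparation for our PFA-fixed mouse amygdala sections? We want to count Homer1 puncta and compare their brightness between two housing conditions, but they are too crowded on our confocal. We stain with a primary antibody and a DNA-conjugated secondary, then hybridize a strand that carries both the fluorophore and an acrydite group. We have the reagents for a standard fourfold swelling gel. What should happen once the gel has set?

Most people would digest with proteinase K and then expand in water, and that is the right plan for you.

Digestion threatens an intensity measurement when the fluorophore is attached to the gel only through a protein, as a HaloTag ligand is. Cutting or denaturing the protein can then free the dye. For such samples, if twofold is enough, I would use light anchoring and a high-acrylamide, low-acrylate gel, and go directly into water.

Your fluorophore, however, shares a DNA strand with an acrydite group. That group joins the polymer during gelation, so the label has its own attachment and stays after the antibody is digested. You also need softening to reach fourfold evenly.

Image a reference region first, cast your standard gel, and run the usual proteinase K digestion. Wash in pure water until the size stops changing, then mount the gels and image both housing groups with identical settings. Subtract local background before summing each punctum's signal.

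Swelling and cracking vary among labs, so take one section through first, measure its expansion from landmarks and look for distortion.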